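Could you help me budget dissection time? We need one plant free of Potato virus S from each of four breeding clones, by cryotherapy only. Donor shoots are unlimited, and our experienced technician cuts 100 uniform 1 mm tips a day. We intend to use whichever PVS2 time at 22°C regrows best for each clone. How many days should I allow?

Uneven dissection often upsets such estimates, but your technician's consistency removes that concern. Look instead at what you're maximizing. Useful yield is the fraction recovered multiplied by the fraction cured, and where curing depends on cell death, raising the first can drive the second to zero. Your best-regrowing exposure probably keeps infected cells alive near the meristem, so extra days of cutting would just buy more infected plants.

Budget for an exposure far past the optimum, leaving 3–5% regrowth after freezing. This is an empirical target with modest support, but brief exposures, moderately long ones and long ones without freezing all leave virus S behind.

Allow a day or two per clone to pilot 120, 135 and 150 minutes, then a pause while shoots form. For a 95% chance of success, you need ln(0.05)/ln(1−y) tips, where y is clean yield per tip. At about one in 60, that is 180. Since the yield is uncertain, cut 300 per clone, making twelve days for the main run.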